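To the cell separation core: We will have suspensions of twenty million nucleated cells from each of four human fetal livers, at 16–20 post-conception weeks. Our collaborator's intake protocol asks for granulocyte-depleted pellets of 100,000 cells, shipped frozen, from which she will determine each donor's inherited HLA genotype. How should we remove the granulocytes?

We normally use CD66c beads, and your samples would take them beyond the adult material for which we chose them. Selection tools can catch unintended cells in new surroundings, as when a fly driver for GABA-releasing neurons also targets larval insulin-producing cells. Indeed, CD66c, like CD33, occurs broadly on second-trimester liver CD34+ cells, so anyone wanting stem cells must map it against stem cell markers before depleting.

That loss only misleads, however, if the answer depends on which cell types remain. An inherited HLA genotype is the same in a stem cell, an erythroblast or a lymphocyte, and you need just one cell in two hundred. The beads may well take many progenitors without changing a single allele call.

Use the standard CD66c depletion, count the flow-through, and freeze 100,000 nucleated cells per donor. No stem cell panel is needed.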